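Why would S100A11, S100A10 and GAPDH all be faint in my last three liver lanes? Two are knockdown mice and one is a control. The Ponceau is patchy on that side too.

Uneven transfer on that side is the best bet. Patchy Ponceau and weak GAPDH, including in a control, point to less protein reaching the membrane, so those lanes can't tell you about knockdown yet.

1. Poor contact in the sandwich is likeliest. Bubbles leave round blank spots, while worn sponges cause broader fading. Wet everything thoroughly, roll out each layer, replace flattened pads and make sure buffer covers the whole stack in a tank transfer. With a semi-dry unit, check that the plates are clean and level.

2. The membrane may have wetted unevenly or partly dried. For PVDF, immerse the whole sheet in methanol for 30 seconds, equilibrate in transfer buffer for five minutes and keep it wet during assembly.

3. Those samples may be underloaded, although that gives uniformly pale lanes rather than patches. Repeat the protein assay on cleared lysate, avoiding the fat layer because lipid can inflate BCA readings.

If you still have the gel, stain it with Coomassie. More protein left on that side confirms poor transfer. Otherwise, rerun the same lysates at 20 to 30 µg with those three in the middle and the groups interleaved, and stain a duplicate gel. If the bands recover, the samples are fine. If the weakness follows the samples, requantify them, and make fresh lysates with protease inhibitors if they look degraded.

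For the repeat, remember that both S100 proteins are only about 11 kDa. Use a 15% or Tris-tricine gel, a 0.2 µm membrane and 20% methanol, starting at about 100 V for 45 minutes in a cold tank. Check and photograph the Ponceau before blocking, so you don't spend antibody on another bad transfer, and normalize to total protein. Don't rescue the current lanes by dividing by GAPDH, since patchy transfer affects each band differently.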